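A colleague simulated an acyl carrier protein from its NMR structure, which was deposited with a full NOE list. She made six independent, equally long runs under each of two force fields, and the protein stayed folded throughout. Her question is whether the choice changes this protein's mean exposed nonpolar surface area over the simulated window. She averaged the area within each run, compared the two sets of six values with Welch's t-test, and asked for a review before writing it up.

Her analysis is appropriate. Scoring runs separately causes trouble when the score is an NOE violation. There, distances are averaged with a steep inverse power and then compared with a bound, so runs in different conformations can each look worse than their combined ensemble. Replicate error bars also fall short when the claim is that a force field is better for proteins generally, because they omit variation between proteins.

She is asking about the mean surface area of this one protein. That is an ordinary arithmetic average, so the mean of six equal-length runs is exactly what she would get by combining all their frames. No NOE bound or assignment enters the calculation, and run-to-run scatter is the relevant uncertainty for her question.

She should keep the test, with each run as one observation. The standard error of the difference is √(s₁²/6 + s₂²/6), where s₁ and s₂ are the standard deviations of the run means. She can report the difference and its 95% confidence interval for this protein and window.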